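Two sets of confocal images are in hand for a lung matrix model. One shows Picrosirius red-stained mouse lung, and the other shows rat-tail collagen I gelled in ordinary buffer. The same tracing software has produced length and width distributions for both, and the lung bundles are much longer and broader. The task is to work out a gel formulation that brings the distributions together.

These distributions record how collagen molecules assembled, which in a gel depends on the space available and how freely they move. An inert polymer takes up space and favors association, at high occupancy producing long, thick bundles. Uncrowded collagen stays finest, and chilling it to 4 °C enlarges fibers less than crowding does.

To find the dose, treat each polyethylene glycol (PEG) coil as a sphere of hydrodynamic radius R nm and molar mass M g/mol. Multiplying coils per volume by 4πR³/3 gives fractional volume occupancy = 2.52cR³/M, with c in mg/mL. Full occupancy therefore requires c = M/(2.52R³).

Polymer size remains to be chosen. At fixed occupancy, larger PEG yields shorter, thinner fibers, possibly because viscosity restricts movement. Lung bundles thus call for 8 kDa, and taking R as 2.5 gives roughly 200 mg/mL. Bracket this value, because the radius is cubed.

Combine equal volumes of double-strength PEG in PBS and 2.25 mg/mL collagen at pH 7.5. Gel for one hour at 37 °C and rinse twice. The size trend is empirical and thinly documented, so retrace the new gels.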